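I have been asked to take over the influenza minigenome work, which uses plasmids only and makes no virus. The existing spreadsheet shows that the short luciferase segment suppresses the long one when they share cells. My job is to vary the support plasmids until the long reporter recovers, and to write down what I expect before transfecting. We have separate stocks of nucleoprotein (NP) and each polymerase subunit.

My first thought is to add polymerase, but enough NP now may not be enough afterwards. Polymerase alone could lower both signals, the long one most, and still improve the normalised ratio. An NP shortage would explain that, although nobody should treat it as established. I will predict recovery only when all four plasmids rise in proportion.

I need baseline, extra NP, extra polymerase and both, padded to equal DNA. Each gets the reporters singly and jointly. I will keep two columns. Output is each raw reading divided by its baseline counterpart. Balance is R = (long/short jointly)/(long/short singly), within a condition.

If R climbs, I must check whether the long reporter simply fell in its single wells or neared background. Only more raw long signal in joint wells counts as rescue.

I will not discard dim polymerase-only wells if parallel baselines, replicates and a polymerase-independent control look sound. The short segment cannot be that control. These expectations come from one system, so any numbers must wait for my replicated pilot.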